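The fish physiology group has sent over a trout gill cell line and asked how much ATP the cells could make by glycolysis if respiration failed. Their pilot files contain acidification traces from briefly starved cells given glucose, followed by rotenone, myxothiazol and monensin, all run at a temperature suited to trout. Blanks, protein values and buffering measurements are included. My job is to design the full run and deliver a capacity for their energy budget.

I could convert all the final acidification to ATP, but stopping respiration doesn't guarantee that the remaining acid is glycolytic. Mammalian cells treated this way can register nearly a fifth of their glucose capacity with no sugar at all. That estimate is thinly supported even for mammals, so I need to measure it in trout.

Every plate will therefore carry glutamine-only and pyruvate-only cells, starved, injected and read exactly like the glucose cells. Once oxygen readings confirm full inhibition, there is no respiratory acid to subtract. At one ATP per proton, each capacity becomes (acidification − blank)/(that medium's buffering power × protein).

I'll send the group the glucose value G, each apparent sugar-free value B, and B/G. They should run their budget with both G and G − B, paired within experiments, and rely on conclusions that agree.

Since a budget needs absolute rates and subtraction is unvalidated, I'll also measure lactate release over the same interval in glucose and glutamine wells. If acid exceeds lactate by about B in glucose, subtracting is supported. If they match, I'll favor G.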